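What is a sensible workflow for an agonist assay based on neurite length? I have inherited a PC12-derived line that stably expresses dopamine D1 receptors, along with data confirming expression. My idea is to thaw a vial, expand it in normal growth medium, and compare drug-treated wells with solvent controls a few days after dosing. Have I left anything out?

Your host makes dopamine, the very ligand its added receptor detects. Even stable lines therefore appear to stimulate themselves, filling solvent controls with neurites and shrinking drug effects. Include the antagonist haloperidol (10 µM) during expansion and plating. One day later, rinse it away completely so agonists can bind, and switch to reserpine (10 µM) to drain the dopamine stores. Maintain reserpine in drug and solvent wells alike, and take their difference in neurite length per cell at 48–72 hours. Only one line supports these concentrations, so check that yours stays healthy and responsive.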